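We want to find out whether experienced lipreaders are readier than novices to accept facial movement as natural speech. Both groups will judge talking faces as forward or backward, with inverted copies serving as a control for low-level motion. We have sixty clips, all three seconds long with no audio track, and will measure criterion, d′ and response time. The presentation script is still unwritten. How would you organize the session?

Reversed sound would ordinarily be the giveaway, but your clips have none.

The delicate part is that your control makes the stimulus look wrong, and wrongness is what you're asking about. If a control like that turns up without warning, people may report it in place of the property you meant. Repeatedly changing between control and test may also distract them.

Were you to put everything in one random list, being upright could count as evidence for "forward", and inverted trials could lag. Subtracting the control would then exaggerate the apparent readiness to accept upright speech. If one group leaned on orientation more, you might call that expertise.

For talking faces, interleaving alone can introduce criterion and reaction-time differences between orientations, probably for those reasons. Separating the orientations appears to remove most or all of both while sparing the upright advantage in d′, though this rests on little evidence.

I would build one upright block and one inverted block, with a pause between them. Have half the lipreaders and half the novices begin with each. Show all sixty clips in both directions in each block, randomly ordered, and take the answer once the clip is over so that viewing time is equal. Note which clips contain blinks, since those without tend to draw "forward" answers even when blocked.

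For each person and orientation, calculate c = −[z(H) + z(F)]/2, where H and F are the proportions of forward and backward clips called "forward". Negative values mean a "forward" preference. Compare the upright-minus-inverted difference between your groups, with block order in the model.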